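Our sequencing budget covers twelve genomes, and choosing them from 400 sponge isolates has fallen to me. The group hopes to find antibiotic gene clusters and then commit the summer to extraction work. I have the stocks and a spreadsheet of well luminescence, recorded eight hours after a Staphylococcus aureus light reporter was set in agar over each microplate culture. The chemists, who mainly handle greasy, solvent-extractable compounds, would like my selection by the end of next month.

Sorting this spreadsheet could cost us the very compounds our chemists want. Hydrophobic antibiotics seem to move poorly in agar, leaving reporter alive and luminous along the wall. With full signal a thousand or more times background, a thin ring is enough to bury a good producer among isolates that simply compete for food. I need fresh readings with the reporter in broth, taken later.

First, I grow triplicates on 100 µL of agar in black plates for seven days at 30°C and high humidity, setting aside a replica that never receives reporter.

On assay day, I dilute the overnight reporter 1:100 in LB and grow it at 37°C until the OD600 is 0.4. I bring that to 5 × 10^7 CFU/mL, make a further 1:100 dilution in nutrient broth, and pipette 100 µL onto each culture. My controls are reporter alone, blanks without reporter, established nonproducers and a strain known to make a hydrophobic antibiotic. The plates return to the humid 30°C incubator for readings at 24 and 48 hours.

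An isolate advances only if its light is at or under the blank mean plus four blank standard deviations. I will not loosen that to fill twelve slots, because fast-growing nonproducers can sit just above it.

Before believing the calls, I want correctly classified controls, no rings in a plate image, and Z′ above 0.5, where Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean). A reporter dilution series will tell me how many live cells a dark well could hide.

Finally, I check candidates for strong acidification and test for inhibition zones. Those without zones get their extracts tested in broth, so I do not lose poor diffusers at the last step. Luminescence here cannot rank potency and misses weak producers, so the sequencing slots go to isolates with reproducible, independently confirmed activity.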